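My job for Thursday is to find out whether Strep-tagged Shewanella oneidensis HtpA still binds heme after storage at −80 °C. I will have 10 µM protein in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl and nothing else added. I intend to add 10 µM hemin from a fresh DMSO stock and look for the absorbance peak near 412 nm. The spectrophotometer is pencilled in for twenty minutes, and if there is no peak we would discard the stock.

Twenty minutes could cost us a perfectly good stock. Without reductant, HtpA takes more than four hours to show that peak. With 5 mM dithiothreitol (DTT), the peak arrives earlier and is bigger. I can't count on DTT removing the wait altogether, so I need the day either way.

I'll make two mixtures, one in plain buffer and one with 5 mM fresh DTT. Each needs its own hemin-only and protein-only tubes, started at the same moment, so that changes in aging hemin don't pass for binding. All six stay dark at 20 °C.

I'll scan from 300 to 600 nm at the start, at 30 minutes and hourly to six hours. After correcting everything for buffer, I'll subtract both same-age controls from each mixture.

If a peak emerges, I'll follow the clearer condition until it levels off and check that a nonbinding protein treated identically stays flat. If neither mixture shows one, I'll check folding next. I'm changing the booking to a full day, and the stock stays in the freezer meanwhile.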